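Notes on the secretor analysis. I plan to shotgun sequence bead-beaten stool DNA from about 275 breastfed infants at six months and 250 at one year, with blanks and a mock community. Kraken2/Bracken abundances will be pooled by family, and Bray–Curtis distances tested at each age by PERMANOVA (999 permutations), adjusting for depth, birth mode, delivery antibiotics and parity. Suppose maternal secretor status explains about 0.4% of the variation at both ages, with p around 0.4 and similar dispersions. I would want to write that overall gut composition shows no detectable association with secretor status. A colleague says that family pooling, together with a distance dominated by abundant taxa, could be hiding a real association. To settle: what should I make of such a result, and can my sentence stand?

The sentence can stand, with the resolution stated: "Overall gut composition at family level showed no detectable association with maternal secretor status at six months or one year."

A meaningless two-group label is expected to explain roughly 1/(n − 1) of the variation, which is about 0.36% with 275 infants and 0.40% with 250. The result would therefore sit right at chance at both ages, as the p values indicate. Similar dispersions give no sign that the groups differ in variability either. Assuming the usual share of non-secretor mothers, roughly a fifth, there would be 50 or so infants in the smaller group, enough that a substantial shift in the main families should show.

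My colleague is right that pooling would conceal one Bifidobacterium species replacing another, and that Bray–Curtis gives little weight to rare taxa. Would that make the sentence wrong? Only if it claimed that no individual organism responds to secretor status. It describes the broad makeup of the community, and abundant families are most of that makeup. A species swap or a change in a rare taxon could coexist with this result without contradicting it. Those are separate questions, and I don't need to answer them to report this one.

I'll give the sentence with R², p, group sizes, covariates and the dispersion test at each age, and keep the word "detectable", since a very small effect remains possible.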